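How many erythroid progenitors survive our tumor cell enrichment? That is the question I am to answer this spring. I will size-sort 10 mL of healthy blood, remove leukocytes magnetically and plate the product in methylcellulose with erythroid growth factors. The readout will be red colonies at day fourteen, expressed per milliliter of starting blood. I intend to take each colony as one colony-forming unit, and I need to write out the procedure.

My first thought is whether anything in this product could be counted as an erythroid cell without being one. That happens when size-sorted, leukocyte-depleted blood is scored by DNA staining and the unlabeled events are called erythroblasts. Roughly half of that nucleated background stains as bare nuclei, and a DNA dye lights them up along with whole cells.

But I am counting colonies. To enter my tally, something has to divide repeatedly and give descendants that make hemoglobin. A nucleus without cytoplasm does neither. It makes no difference whether it was already free in the blood or came from a cell broken in the sorter. My denominator is blood volume, so free nuclei cannot enter there either. The ordinary assay answers my question.

These are my steps:

1. I record the starting blood volume and the volume of enriched product.
2. I mix a measured portion of product into the methylcellulose medium and dispense replicate dishes, noting what fraction of the whole product they receive in total.
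3. I incubate them for fourteen days at 37 °C in humidified air with 5% carbon dioxide.
4. I count the hemoglobinized colonies under an inverted microscope, scoring a burst made of neighboring clusters as one colony in the usual way.
5. I add up the colonies, divide by the fraction of product plated, and divide again by the starting blood volume.

If I plate half of the product from 10 mL, the dishes represent 5 mL of blood. I will use that split, divide my colony total by five, and report the result as erythroid colony-forming progenitors recovered per milliliter.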